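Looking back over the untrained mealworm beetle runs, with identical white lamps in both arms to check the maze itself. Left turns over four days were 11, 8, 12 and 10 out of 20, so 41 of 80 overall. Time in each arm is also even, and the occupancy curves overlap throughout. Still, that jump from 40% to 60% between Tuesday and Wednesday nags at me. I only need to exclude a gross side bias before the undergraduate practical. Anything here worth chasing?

No, there is nothing worth chasing. With 20 runs a day and no bias, you expect 10 left turns with a standard deviation of about 2.2, so 8 and 12 are both ordinary results.

Your overall 41 of 80 is 51%, with a 95% confidence interval of roughly 40 to 62%. Together with the even arm times, that excludes a gross side bias, so go ahead with the practical using the same maze and lamp arrangement.

Keep those four daily counts to show the students, since their groups will see similar swings and it makes a good case for pooling the class data.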